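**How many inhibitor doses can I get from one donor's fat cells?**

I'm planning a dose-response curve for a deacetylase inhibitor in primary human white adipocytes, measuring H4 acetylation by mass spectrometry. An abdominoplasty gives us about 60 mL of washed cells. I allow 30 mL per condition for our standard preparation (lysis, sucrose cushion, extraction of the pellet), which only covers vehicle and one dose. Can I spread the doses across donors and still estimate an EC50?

You may be able to fit about six conditions into each donor, which would keep donor differences from distorting your curve. Your cushion step isolates nuclei, and with fat cells that route can waste most of the histone. Go straight into acid and expect two- to threefold more protein, on the order of 100 µg from 10 mL.

Drain each aliquot, add 0.33 M H₂SO₄ (try 10 mL) and give it five Dounce strokes right away. Centrifuge for 10 minutes at 250 × g and throw away only the oil. Recombine the pellet and watery layer, rotate for 2 hours at 4°C, and spin cold for an hour at 100,000 × g. Precipitate what stays dissolved with 25% TCA.

You should still get around 60–70% histone by Coomassie, because the cells are mostly lipid and acid drops out most other proteins.

The method has had little independent validation, and the acid ratio is a starting guess. Split one batch and check H3 recovery against unextracted cells at matched cell equivalents before committing to the series.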